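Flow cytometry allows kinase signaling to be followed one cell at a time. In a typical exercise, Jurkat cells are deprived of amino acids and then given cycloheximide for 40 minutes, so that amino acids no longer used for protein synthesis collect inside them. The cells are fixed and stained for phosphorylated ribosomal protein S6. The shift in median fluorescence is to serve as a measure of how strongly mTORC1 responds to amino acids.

That shift cannot be assigned to amino acids alone. Cycloheximide also prevents replacement of NPRL2, a subunit of the GATOR1 complex that restrains mTORC1 in starved cells, and losing it could itself brighten the stain. Tagged, overexpressed NPRL2 has a half-life near 15 minutes, although the native protein may last longer. Instead, starve for 50 minutes, restore amino acids to normal medium concentrations, and fix 10 minutes later beside mock-treated cells. If translation must be blocked, immunoblot parallel samples to see whether amino acids and phosphorylation rise before NPRL2 declines.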